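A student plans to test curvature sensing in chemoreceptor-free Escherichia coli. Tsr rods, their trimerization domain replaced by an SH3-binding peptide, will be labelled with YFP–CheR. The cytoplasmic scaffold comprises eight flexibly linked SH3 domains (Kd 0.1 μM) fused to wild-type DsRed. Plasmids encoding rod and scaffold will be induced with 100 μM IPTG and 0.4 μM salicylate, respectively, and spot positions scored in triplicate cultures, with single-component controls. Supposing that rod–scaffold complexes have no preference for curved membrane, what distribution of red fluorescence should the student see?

An even scatter of red spots along the membrane would require complexes to stay small and mobile, and red fluorescence to represent the whole scaffold population. Following a scaffold from its synthesis tests both assumptions.

Wild-type DsRed is an obligate tetramer and is prone to aggregation. Soon after folding, the scaffold therefore becomes a particle with 32 SH3 domains. Each rod dimer offers two peptides, and at roughly micromolar concentrations a Kd of 0.1 µM favours binding. Rods can bridge scaffolds into networks, while DsRed can clump without any rods. Large assemblies projecting into the cytoplasm are excluded by the nucleoid and accumulate at the poles or between nucleoids. Low induction may limit their growth, but it does not prevent tetramerization.

Meanwhile, the scaffold is still not red. Wild-type DsRed needs roughly ten hours or more to mature halfway, whereas the cell divides every 30 to 60 minutes. In steady growth, only several percent of the protein will be red, weighted towards older molecules. During that wait, a persistent cluster passes through repeated divisions. Positions between nucleoids become new poles, and a cluster at a pole stays there as that pole ages. The brightest red objects will thus tend to be those that have had longest to reach a pole, with no curvature sensing involved.

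The student should expect red fluorescence mainly in polar foci, often brightest at the old pole, over a weak background, even with no curvature preference. The scaffold-only control may show the same foci, but a diffuse control would not exclude polar trapping of larger networks formed with rods. She should replace DsRed with a fast-maturing monomeric protein, follow newly formed YFP-labelled clusters by time-lapse imaging, and compare the inner and outer walls of bent filaments away from poles and nucleoid gaps.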